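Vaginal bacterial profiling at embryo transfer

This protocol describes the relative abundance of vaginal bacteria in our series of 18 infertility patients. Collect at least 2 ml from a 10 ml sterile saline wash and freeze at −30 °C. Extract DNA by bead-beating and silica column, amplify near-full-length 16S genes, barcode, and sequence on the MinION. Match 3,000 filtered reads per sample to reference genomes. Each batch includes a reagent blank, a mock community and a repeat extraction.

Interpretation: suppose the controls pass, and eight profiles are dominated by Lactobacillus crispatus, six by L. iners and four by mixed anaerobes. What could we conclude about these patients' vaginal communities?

The interpretation depends on whether the dominant organism in the reads is also dominant in the sample. Passing controls make reagent contamination, gross lysis failure and erratic extraction unlikely. Recovering only part of the wash affects yield much more than proportions, and freezing at −30 °C preserves DNA adequately for this purpose.

One remaining concern is amplification bias. Some widely used full-length 16S primers underamplify Gardnerella and Bifidobacterium, which a mock community lacking these organisms would not reveal. An evenly mixed community would need roughly a ninefold bias to appear 90% Lactobacillus. Modest bias would therefore shift percentages without reassigning strongly dominated samples. The primer sequences deserve a check, particularly if Gardnerella is absent from the four mixed profiles or a sample is only narrowly dominated, but nothing described indicates such a failure.

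A second concern is whether nanopore errors permit species assignment. L. crispatus and L. iners differ by several percent across the 16S gene, at consistent positions, so random errors in near-full-length reads will not systematically convert one into the other. L. crispatus is harder to separate from close relatives such as L. helveticus, but these rarely dominate the vagina. With 3,000 reads, the sampling margin is at most about two percentage points, which is too small to affect clear dominance.

The profiles can therefore be read as they stand. At embryo transfer, 14 of 18 patients (78%) had Lactobacillus-dominated communities, comprising eight with L. crispatus (44%) and six with L. iners (33%), while four (22%) had mixed anaerobic communities. These correspond to community state types I, III and IV, respectively. The mixed pattern is compatible with bacterial vaginosis but does not diagnose it. The results describe relative abundance at one time in this series, and do not establish bacterial load, a cause of infertility or the likelihood of implantation.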